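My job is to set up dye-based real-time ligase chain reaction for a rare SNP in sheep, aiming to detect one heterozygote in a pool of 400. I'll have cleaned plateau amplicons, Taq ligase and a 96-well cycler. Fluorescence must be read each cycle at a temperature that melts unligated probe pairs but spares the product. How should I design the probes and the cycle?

I'm tempted to think of the reading as a snapshot, but it has a duration, and nothing switches the enzyme off for it. Any such interval belongs to the chemistry, whatever the program calls it. In an exponential reaction, a few wrong molecules made early can rival a scarce true target.

My target is one allele in 800, or 0.125%. While the optics work, the ligase will probably join some probes that settle briefly on the abundant wild-type template or on each other. That would pull my negatives forward until I could no longer pick out the carrier's pool.

I therefore have to count the read as ligation time, even at 5–10°C above the predicted probe Tms. I couldn't deduce the penalty, and it is thinly documented, but ten surplus seconds can worsen detection and quantification limits about threefold. I have no such margin.

On each strand I'll order one probe at 65–67°C and one at 69–70°C, with the product at least 10°C higher. I'll ligate for 6 seconds at 54°C, use a melt curve to find the hottest read that leaves the product double-stranded, and hold it only as long as the cycler needs. For each setting I'll run frequency standards and about 25 wild-type samples. I'll accept a setting only if 0.125% crosses threshold more than three wild-type standard deviations ahead of the wild-type mean.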